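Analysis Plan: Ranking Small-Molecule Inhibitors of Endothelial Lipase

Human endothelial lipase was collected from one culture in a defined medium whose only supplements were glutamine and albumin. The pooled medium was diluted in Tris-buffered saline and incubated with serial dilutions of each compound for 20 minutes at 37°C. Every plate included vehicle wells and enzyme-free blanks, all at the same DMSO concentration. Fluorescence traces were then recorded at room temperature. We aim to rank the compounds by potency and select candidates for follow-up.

We will use standard normalization to the vehicle wells on each plate. Activity will be the linear fluorescence slope minus the blank slope, and fractional inhibition will be 1 − (compound activity / mean vehicle activity).

We considered whether any wells require a separate baseline. That would be necessary if some contained heparin, whether added deliberately or carried over from harvesting. At 1 U/ml and 37°C, heparin can accelerate inactivation of the soluble enzyme, so comparison with heparin-free controls could make an inactive compound look inhibitory. Neither our collection medium nor our diluent contains heparin, and all wells draw on one enzyme pool. The concern therefore does not apply. Ordinary thermal loss will still occur, but the vehicle wells undergo it for the same 20 minutes, and the ratio accounts for it.

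We will fit a four-parameter logistic curve to inhibition against log concentration and rank compounds by IC50, reporting confidence intervals. Compounds that never reach half inhibition will be listed as exceeding the highest concentration tested. No additional control arm or stability adjustment is planned.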